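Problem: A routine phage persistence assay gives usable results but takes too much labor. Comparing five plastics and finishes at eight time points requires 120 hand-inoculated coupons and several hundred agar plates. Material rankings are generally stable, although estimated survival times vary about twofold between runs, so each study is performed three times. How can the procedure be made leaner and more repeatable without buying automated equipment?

Cut the plating first, then the time points.

- Dilute in 96-well plates with a multichannel and spot 10 µL onto square lawns, several coupons per plate. Keep full plates for samples near detection.
- Use five time points, including zero, with duplicate coupons. That makes 50 per run.
- Inoculate and elute coupons in multiwell plates, one per time point.

The twofold variation probably reflects humidity, drying or inoculum differences, since rankings hold. Use aliquots of one stock in one medium, fix the temperature and drying time, and control humidity with saturated salt (potassium carbonate gives about 43%). Keep each material's wetted area consistent between runs too, since more phage per mm² can stay detectable longer. Express decay rates relative to a reference material to cancel shared drift.

Check spot counts against full plates once before switching. Two runs should then suffice for rankings, but keep three for absolute survival times.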